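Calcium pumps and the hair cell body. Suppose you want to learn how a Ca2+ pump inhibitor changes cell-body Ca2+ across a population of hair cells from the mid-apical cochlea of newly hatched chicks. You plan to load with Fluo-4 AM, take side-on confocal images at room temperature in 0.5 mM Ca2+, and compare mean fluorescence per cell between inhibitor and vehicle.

An experienced imager would notice that an outline of the whole cell body includes the bright puncta beneath the cuticular plate. Breaking tip links roughly halves fluorescence in the bundle and lower soma, but this apical zone appears to stay bright. Its unresponsiveness has been seen only in example images and single-cell profiles. It probably holds dye trapped in organelles, although saturation or locally maintained Ca2+ could look the same. Including a bright, unchanging zone would shrink the percentage effect of your inhibitor.

Start with the lower half of the soma, and test that choice as follows.

1. Load with 10 µM Fluo-4 AM for 15 minutes and wash for at least 15 minutes. Use room temperature, which seems to trap less dye than 37°C. Look for diffuse lower-soma fluorescence, and expect puncta to remain.
2. Reduce the gain until the soma is unsaturated. Settings that show bundles well are too high.
3. Plot bundle-to-base intensity profiles in several cells per group. If puncta extend past halfway, lower the top edge of your box. This adjustment is untried, so confirm that the smaller box responds.
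4. In tissue that is already loaded, image the same cells before and after 5 minutes in Ca2+-free solution with 5 mM EGTA, restoring normal Ca2+ before imaging. Loading first keeps reduced uptake from contributing to the drop. Run a sham alongside.
5. Calculate the background-subtracted after/before ratio for the upper, lower and whole soma, and compare each with the sham.

The lower half detects loss of transduction, but it says nothing about apical cytosol and has not been proved superior to the whole soma. Let the comparison choose the region for your inhibitor experiment. If neither half dims, check transduction and loading. If both dim equally, use the whole soma. If the lower half dims more, measure the inhibitor's effect there.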